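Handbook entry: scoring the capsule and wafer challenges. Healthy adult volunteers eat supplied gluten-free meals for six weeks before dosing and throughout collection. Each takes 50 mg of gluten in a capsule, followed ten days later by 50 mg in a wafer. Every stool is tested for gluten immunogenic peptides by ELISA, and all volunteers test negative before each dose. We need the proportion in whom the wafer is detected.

1. Review earlier intake. After gram doses or a normal diet, peptides can reappear a week or more later, despite intervening negatives, and mimic a fresh small dose. Here, ordinary eating ended six weeks before dosing, and the capsule held only 50 mg.

2. Credit positives 0.5–3 days after the wafer to the wafer, because the capsule's provisional three-day window closed a week before it was eaten.

3. Divide the number of volunteers with such a positive by the number sampled. No windows overlap, so no correction is needed.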